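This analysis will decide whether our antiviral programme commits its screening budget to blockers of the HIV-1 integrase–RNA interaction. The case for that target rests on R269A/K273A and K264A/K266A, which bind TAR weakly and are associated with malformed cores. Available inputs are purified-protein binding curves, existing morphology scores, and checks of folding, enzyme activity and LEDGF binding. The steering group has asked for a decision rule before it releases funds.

Target validation will require INI1/SMARCB1 binding data, because this host protein uses the same integrase residues as RNA, an overlap our existing checks cannot detect. We will assay TAR and INI1 residues 183–304 side by side in about 100 mM NaCl, expressing each background-subtracted signal relative to wild type. Only mutants that lose RNA binding while keeping INI1 binding near wild type will count as RNA-specific support. We expect both double mutants to weaken the two similarly. In that event, we will recommend the shared surface as the target and record the responsible partner as unresolved.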